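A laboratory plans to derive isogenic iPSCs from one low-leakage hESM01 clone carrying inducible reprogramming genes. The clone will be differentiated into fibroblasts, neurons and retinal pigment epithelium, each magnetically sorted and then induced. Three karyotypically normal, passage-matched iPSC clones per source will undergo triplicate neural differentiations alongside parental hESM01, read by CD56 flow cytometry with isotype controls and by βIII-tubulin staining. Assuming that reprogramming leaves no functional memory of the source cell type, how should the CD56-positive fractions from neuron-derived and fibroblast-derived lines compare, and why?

If this comparison misled you despite normal karyotypes and clean isotype controls, I would first look back at the bottlenecks. Cloning, sorting and recloning can favour fast-growing cells with methylation changes or small genetic variants that a karyotype misses. To create a source effect, though, selection would have to shift neural competence consistently in the clones from one source. The initial cloning is shared, all lines undergo sorting and reprogramming, and you have matched their passages. An occasional odd clone is plausible, but a consistent shift larger than ordinary clone variation is much less likely.

The other hidden step is the identity of the cells that reprogrammed. Magnetic sorting is imperfect, so a dividing contaminant could found a supposedly neuron-derived line. That would matter if you used similar results as proof that neuronal memory had been erased. It does not change your prediction, because under your assumption the founder's identity has no functional effect.

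You should therefore expect about the same CD56-positive fraction from neuron-derived and fibroblast-derived lines, with differences between sources falling within the scatter among clones. They share a genome and the same reprogramming gene insertions, and low leakage makes interference from residual factor expression unlikely. Once reset to pluripotency, both start neural differentiation from equivalent states, so having once been a neuron confers no advantage. The retinal pigment epithelium-derived lines and parental hESM01 should be broadly similar too. The absolute percentage depends on your protocol, and since CD56 is not exclusive to neurons, the βIII-tubulin staining provides useful confirmation of comparable neuronal output.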